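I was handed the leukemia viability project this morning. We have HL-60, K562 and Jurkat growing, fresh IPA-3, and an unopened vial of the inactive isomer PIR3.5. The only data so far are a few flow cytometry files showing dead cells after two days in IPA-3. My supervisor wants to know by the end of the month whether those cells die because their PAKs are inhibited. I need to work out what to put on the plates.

I should test PIR3.5 in each of the three lines before letting it stand for background toxicity. Being inactive against PAK does not give it the same side effects as IPA-3. In HL-60, I should expect 20 μM to kill most cells in two days, while IPA-3 kills roughly a third. Subtraction would give nonsense. The cause is unknown and the evidence is narrow, so my own plates must decide.

First, I will run vehicle and both compounds at 5, 10 and 20 μM for 48 hours, at the density I will use throughout.

Second, I will judge each line separately. If PIR3.5 resembles vehicle, shared redox toxicity is less likely, although specificity remains unproven. If it kills substantially, I will report that without subtracting it or declaring IPA-3 off-target. I will order an unrelated PAK inhibitor and knockdown reagents today.

Third, I need actual exposure, because sparse cultures can accumulate more drug per cell and a seemingly resistant line may accumulate less. After one hour, I will run unstained cells with 405 nm excitation and 450 nm emission. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³. Using propidium iodide for viability leaves that channel clear.

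Fourth, I will lyse at two hours, before dying cells lose total PAK, and blot phospho-PAK2 Ser141 and phospho-cofilin Ser3 with their totals. Phospho-stathmin Ser16 is unlikely to respond here. Dephosphorylation and death should span similar doses, probably with midpoints from 5 to above 20 μM, though that is only indirect support.

Fifth, I will score knockdowns by remaining phospho-PAK. Removing most of the protein can leave most of the active form, so survival after partial depletion would settle little.

I will attribute the killing to PAK only if an independent perturbation suppresses activity comparably and reproduces the death.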